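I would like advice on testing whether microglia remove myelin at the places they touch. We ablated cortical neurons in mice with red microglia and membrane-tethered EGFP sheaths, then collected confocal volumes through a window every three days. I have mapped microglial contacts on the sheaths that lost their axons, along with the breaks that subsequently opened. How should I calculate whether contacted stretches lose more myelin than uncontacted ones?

Your comparison depends on whether those breaks are really empty. Sheaths that outlive their axons can keep thin, dim membrane between brighter remnants, and confocal may fail to detect it. You could therefore be linking contact to thinning and calling it removal.

Acquire a series with two-photon excitation at 920 nm for EGFP, starting before ablation. Choose power, averaging, and threshold in a pilot on sheaths that already lack axons. Register each visit to the baseline trace and inspect every candidate break in single planes with the contrast turned up. Score faintly connected stretches as retained. Score removal only at shortened ends or where signal is absent for more than about 1.5 µm, a conventional cutoff. Then calculate removed length / baseline length for contacted and uncontacted stretches, and compare them within each mouse.

How much confocal misses has not been measured, and two-photon can miss membrane as well. To gauge your current maps, view degenerating and healthy sheaths with both modes in one session. Until then, treat your mapped losses as likely upper bounds.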